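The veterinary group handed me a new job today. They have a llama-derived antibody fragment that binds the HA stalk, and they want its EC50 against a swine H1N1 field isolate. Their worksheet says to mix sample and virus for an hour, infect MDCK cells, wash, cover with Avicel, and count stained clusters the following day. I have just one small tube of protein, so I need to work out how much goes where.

It would be cheapest to put protein only in the inoculum. But what am I counting? Each cluster needs virus to enter a cell and then reach its neighbors. A stalk binder may do most of its work on that second step, and the worksheet would have me wash it away first. I could underestimate potency by something like tenfold. So I'll budget for full-strength protein in the overlay before anything else.

I can't assume that preincubation is dispensable, though. The evidence is thin even for conventional antibodies, and my fragment, virus and cells all differ. I'll run triplicates with the fragment present throughout, added only with the Avicel, or washed out after adsorption. Eight threefold dilutions around my best guess should do, with washout extended to about 100 times that guess.

I'm fixing my minimum at five cells per focus now. After staining at 18 hours, I'll fit 100 × (1 − treated/untreated) against log concentration. If overlay-only matches continuous exposure within replicate scatter, the premix can go. I'll send the timing and counting rule along with the EC50.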